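Simulated digestion is meant to tell us how much drug an oily formulation keeps in the gut's watery phase. That amount can dive just after enzyme is added, then climb back, possibly after a temporary overload of digestion products. Sample only at the finish and you understate the dive.

Now picture insect larvae in tubs of wet feed. Each feed warms on its own timetable, probably through microbes and growing larvae, yet the tubs can finish equally warm. Both endpoints have forgotten what happened earlier.

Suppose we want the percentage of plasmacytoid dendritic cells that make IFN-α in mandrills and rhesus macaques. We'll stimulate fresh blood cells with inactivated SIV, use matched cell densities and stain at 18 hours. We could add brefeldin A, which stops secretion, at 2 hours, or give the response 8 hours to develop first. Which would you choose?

Ask when observation really begins, because a fleeting event before then leaves little trace. Ours begins with the block. Interferon already released is our missed dive, and the species, like the tubs, needn't keep the same timetable. Waiting could make the quicker one seem defective.

Choose 2 hours, at 10 µg/mL. We know that sooty mangabey induction is strong by then and ebbs before the macaque's. We can only suspect this of mandrills, so process both species' blood immediately and pilot blocks at 2, 4 and 8 hours, with mRNA from unblocked wells. If mandrills have a brief burst, the earlier blocks should reveal more responders.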